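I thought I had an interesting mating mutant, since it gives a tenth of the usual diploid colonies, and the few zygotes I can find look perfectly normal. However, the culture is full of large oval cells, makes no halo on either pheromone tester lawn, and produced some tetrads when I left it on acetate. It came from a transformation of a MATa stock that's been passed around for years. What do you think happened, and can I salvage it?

Your strain is most likely a MATa/MATα diploid. Large oval cells, no pheromone halo and especially tetrads all point that way. The few normal zygotes probably come from a minority of mating-competent cells, either remaining haploids or diploids that have become homozygous at MAT. A tenth of normal is high for the latter alone, so I suspect a mixed culture.

The old stock may already have contained diploids, perhaps after contamination with a MATα strain. Alternatively, a mating-type switch let it mate with itself, particularly if it or your plasmid carries functional HO. Transformation can also cause diploidization, but simple doubling gives MATa/MATa cells, which still mate and do not sporulate.

You can probably salvage it:

- Streak the transformant and the parent stock for single colonies, and test about a dozen of each by MAT PCR and halo assay, with known MATa, MATα and diploid controls. Both MAT bands from a purified colony confirm the diagnosis, and the parent shows whether the problem predates your transformation.
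- If you find a MATa colony carrying your construct, check the locus and confirm haploidy by flow cytometry if possible.
- Otherwise, sporulate for 3 to 5 days and dissect 10 to 20 tetrads. A single heterozygous integration should segregate 2:2. Two viable spores per tetrad, neither carrying the marker, suggest that you disrupted an essential gene. Spore colonies that are nonmating and sporulate again suggest active HO.
- Score all the background markers, since unexpected segregation means another strain got in. In that case, or if HO is active, retransforming a verified haploid from a trusted freezer stock is the cleaner route.

Don't discard the mutation yet, because a wild-type copy could be hiding a real phenotype. Repeat the quantitative mating with several mutant and wild-type MATa segregants, and believe a defect only if it follows your marker. Freeze the verified clones straight away, and warn whoever else uses that stock.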